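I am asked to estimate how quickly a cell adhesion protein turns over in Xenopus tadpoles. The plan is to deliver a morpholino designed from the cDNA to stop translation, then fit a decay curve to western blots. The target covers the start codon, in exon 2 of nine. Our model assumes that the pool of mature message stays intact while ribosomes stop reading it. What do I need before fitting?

First I need RT-PCR across exon 2 at our working dose, because morpholinos can cause skipping of internal exons, even at the start codon in zebrafish. I'll map the target genomically and test neighbouring introns for retention too, using DNase-treated RNA, a control without reverse transcriptase, and control-treated siblings.

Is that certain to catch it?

No. Abnormal RNA can decay, so I'll also measure correctly spliced message against a reference transcript. If abnormal product rises or normal product falls, I won't fit a model that assumes intact message.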